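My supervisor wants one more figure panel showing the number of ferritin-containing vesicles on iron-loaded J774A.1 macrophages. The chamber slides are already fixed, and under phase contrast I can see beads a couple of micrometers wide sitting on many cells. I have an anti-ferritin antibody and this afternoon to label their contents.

Detergent strength matters most here. Those beads can come off in just 0.01% SDS with 0.004% Triton X-100, so our standard permeabilization buffer could erase what I'm counting. I'll use PBS with 0.0015% SDS plus 0.0006% Triton, allow 8 minutes at room temperature, wash softly once, and keep everything else detergent-free. Something like half may vanish anyway. Since that is only a loose estimate, I'll compare phase-contrast counts per cell now and after labeling. The legend must say that the plotted values understate how many vesicles were originally there.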